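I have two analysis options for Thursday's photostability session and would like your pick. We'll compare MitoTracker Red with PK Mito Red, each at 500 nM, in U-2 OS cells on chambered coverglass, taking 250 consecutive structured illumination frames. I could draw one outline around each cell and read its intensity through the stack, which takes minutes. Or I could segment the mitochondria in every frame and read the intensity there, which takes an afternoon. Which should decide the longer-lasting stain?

A reading from a cell outline pools light from every compartment that holds dye. In your conditions, that includes the endoplasmic reticulum (ER), where MitoTracker Red appears within tens of frames and PK Mito Red appears later. The outline credits both with signal that is useless for viewing mitochondria, and it can hand MitoTracker Red a false lead.

Spend the afternoon on segmentation. Try automatic thresholding frame by frame, then inspect whether faint mitochondria survive and bright ER is left out. Plot the mean inside those masks together with the quick outline reading. For each stain, give the number of frames to a 20% drop and the fraction remaining at frame 250, as a gap may open late.

Keep two further scores apart from each other. Identify off-target fluorescence with line profiles against an ER marker, and time swelling as the frames needed for mitochondrial full width at half maximum to grow by 25%. If the two intensity analyses diverge, name the winner from the segmented one.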